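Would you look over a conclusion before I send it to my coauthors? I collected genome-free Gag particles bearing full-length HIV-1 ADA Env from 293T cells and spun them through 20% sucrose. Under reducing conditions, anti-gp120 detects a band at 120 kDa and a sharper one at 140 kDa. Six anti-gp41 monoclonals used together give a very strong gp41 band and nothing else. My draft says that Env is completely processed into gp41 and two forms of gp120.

Your 140 kDa band sits where uncleaved gp160 can run, and even six antibodies together can miss precursor while recognizing free gp41. Write "gp120 and putative gp160" for now. After confirming the epitope, stain a sister membrane with the membrane-proximal antibody 2F5 at 2 µg/ml, alongside Gag-only particles and a similar amount of gp160. A faint, specific upper band supports precursor, while a negative counts only if the gp160 control appears. For corroboration, look for a 90 kDa product beside the 60 kDa one after exhaustive PNGase F digestion, and for GNA lectin favoring the upper band.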